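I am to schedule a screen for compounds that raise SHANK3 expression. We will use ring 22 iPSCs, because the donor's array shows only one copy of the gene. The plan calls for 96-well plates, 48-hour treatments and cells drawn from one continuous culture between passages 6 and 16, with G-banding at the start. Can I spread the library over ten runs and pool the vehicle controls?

Pooling assumes that a genotype measured in the donor survives weeks of division, although it sits on a circular chromosome. Circles can break or vanish as cells multiply, probably because exchanges between sister chromatids leave them fused or interlocked.

My baseline depends on that single copy. If cells drop the ring and duplicate the normal 22, they regain a second SHANK3. Late plates could then look full of hits against pooled controls, when I would really be screening cells without the defect. I can't predict whether this clone will do it, but some become mostly euploid within eight to ten passages.

The donor array plus banding cannot establish dosage, even with a ring in every metaphase. It has to be measured at the passage screened. I'll bank early, thaw afresh for each run and give every run its own controls. From each vehicle harvest I'll take DNA alongside the RNA for a copy-number array with SNP probes. Runs will be combined only if their profiles match the donor's, with one copy of SHANK3 and heterozygosity preserved along the retained part of 22.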